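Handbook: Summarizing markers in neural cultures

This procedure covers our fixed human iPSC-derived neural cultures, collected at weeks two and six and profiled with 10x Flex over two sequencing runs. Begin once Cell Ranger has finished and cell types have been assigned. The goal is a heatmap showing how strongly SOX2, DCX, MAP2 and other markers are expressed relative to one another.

1. Load the raw probe-by-barcode matrix and retain real cells. Gene totals conceal that even an abundant marker may depend on one probe, with others over a hundredfold weaker.
2. Calculate every probe's mean, including zeros. Combine both ages so that selection favors neither.
3. Divide each mean by the largest for its gene, and inspect these ratios. Distrust them for barely detected genes.
4. Exclude probes scoring under 0.2, and repeat at 0.1 and 0.3 because the threshold is a rule of thumb. Losing roughly a third is unsurprising. Share one list between runs to avoid introducing batch effects.
5. Verify that dominant probes mark the expected cells, since strong signals can be off-target. Check that excluded probes do not identify a rare population.
6. In each cell, divide a gene's retained counts by its number of retained probes, then normalize. Dividing by all designed probes would still penalize genes with weak ones.
7. Compare with a default heatmap, because this correction remains unvalidated and neither version shows absolute abundance. Keep sums for integer-count tests between ages.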